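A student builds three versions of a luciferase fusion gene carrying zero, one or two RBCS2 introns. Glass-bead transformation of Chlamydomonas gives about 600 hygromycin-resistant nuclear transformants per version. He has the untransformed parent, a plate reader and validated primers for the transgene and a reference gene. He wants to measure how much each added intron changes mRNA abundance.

**Question 1. What must he learn before extracting RNA, and why?**

He needs the fraction of clones expressing, f, which can be below 5% or as high as about 80%. A working model gives pool signal as f × m + b, where m is the expressers' mean level and b is background. With few expressers, background can flatten RT-qPCR ratios even though luciferase distinguishes the same pools. A larger pool leaves f unchanged.

**Question 2. How should he obtain his samples?**

He grows 160 randomly chosen colonies per version for three days in 96-well plates, with 200 µL TAP per well. He subtracts parental luminescence, divides by chlorophyll fluorescence (440 nm excitation, 680 nm emission) and counts the positives.

If most express for all versions, plain pooling may suffice. If few do, the decisive step is to take only the five strongest per version. Finding five needs about 5/f colonies, so if his weakest version were 2% positive, he would raise every screen to at least 250.

He expands the chosen clones individually, confirms that they still express, mixes equal cell numbers and prepares DNase-treated RNA. One mixture is one biological sample, so replicates come from independent transformations. He also scrapes each version's leftover colonies together and measures luciferase after overnight growth.

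**Question 3. What should he calculate, and how far can he trust it?**

ΔCq is transgene Cq minus reference Cq. Subtracting the zero-intron ΔCq gives ΔΔCq, and the fold change is 2^(−ΔΔCq). This compares top expressers and overlooks clones making RNA without functional protein. It is not a population average, so he lists f and unselected pool activity too.

The evidence behind this approach is narrow and findings differ among laboratories, making 160 and five starting points. He should verify that amplification comes well before parental and no-reverse-transcriptase controls, and that mRNA follows activity in the same cultures.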